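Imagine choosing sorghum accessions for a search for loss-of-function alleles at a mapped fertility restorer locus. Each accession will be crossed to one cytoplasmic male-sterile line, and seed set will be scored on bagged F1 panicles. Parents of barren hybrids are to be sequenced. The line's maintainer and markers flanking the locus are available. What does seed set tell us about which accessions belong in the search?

Each allele is being tested in only one background, half of which comes from its own accession. Seed set reflects the allele, its dose, the remaining genome and the environment, so an empty panicle cannot single out the allele as defective.

To separate these, hold allele, dose and cytoplasm constant while changing the background. Pollinating the F1 with the maintainer keeps the cytoplasm and raises the tester's average nuclear share from one half to three quarters. Selecting marker heterozygotes keeps the dose at one. Bag these plants and score them beside sterile, single-copy restorer and normal-cytoplasm controls. Recovery shows that restoration works in that background, leaving allele strength and performance with other females open.

In wheat with Aegilops kotschyi cytoplasm and the Pavon 1RS.1BL tester, this step takes some families from near sterility to ordinary single-copy fertility, conceivably by relieving masking by the F1 background. Sorghum need not follow wheat, so make the cross and see. Remove recovering accessions from the loss-of-function panel, and send the rest through another backcross and a second tester before sequencing.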